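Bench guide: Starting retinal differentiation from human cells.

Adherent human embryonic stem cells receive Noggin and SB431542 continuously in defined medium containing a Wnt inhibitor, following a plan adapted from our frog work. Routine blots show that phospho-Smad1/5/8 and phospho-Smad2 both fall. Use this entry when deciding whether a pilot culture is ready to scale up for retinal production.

These bands fade when BMP and Activin/Nodal signaling decline, whatever fate follows.

1. Compare eye-field transcripts and retina formation with and without SB431542 before scaling. Dual blockade favors retina in Xenopus caps but, when sustained, can repress eye-field genes in these cultures.
2. Titrate Noggin alone against both bands, because BMP inhibitors can hit both pathways, as truncated type II receptor can in caps at partial BMP blockade. For BMP-only claims, stop before phospho-Smad2 falls. No dose may qualify.
3. Recheck each cell line, because evidence is thin and laboratories disagree.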